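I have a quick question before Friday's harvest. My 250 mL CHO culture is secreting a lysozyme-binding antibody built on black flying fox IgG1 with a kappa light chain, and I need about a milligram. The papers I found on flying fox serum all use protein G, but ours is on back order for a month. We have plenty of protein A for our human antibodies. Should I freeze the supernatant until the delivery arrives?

Use your protein A on Friday. Your subclass purifies on either resin, despite the serum preference for protein G. Serum results may not carry over to one recombinant antibody, so go by its subclass or, for an untested Fc, by conservation of the CH2–CH3 resin contacts relative to human IgG1.

Load below capacity, wash at pH 7.4, elute at pH 3.0 and neutralise straight away. Equal yields are unproven, so save the flow-through and compare its heavy chain with the load and eluate. You need protein G only if substantial intact antibody stays unbound.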